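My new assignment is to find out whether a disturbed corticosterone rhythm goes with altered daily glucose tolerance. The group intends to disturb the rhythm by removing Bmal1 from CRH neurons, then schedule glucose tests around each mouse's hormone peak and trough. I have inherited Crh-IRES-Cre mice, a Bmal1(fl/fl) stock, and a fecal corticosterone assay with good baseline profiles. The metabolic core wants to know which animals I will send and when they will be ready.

Ordinarily I would send Crh(Cre/+); Bmal1(fl/fl) mice, keeping Cre heterozygous to limit side effects. But one copy leaves BMAL1 in paraventricular CRH neurons and corticosterone cycling normally. I would be testing the consequences of a disturbance I had never produced. I need two copies, so I must allow three generations.

1. I will cross the stocks and keep Crh(Cre/+); Bmal1(fl/+) pups.
2. I will mate those to Bmal1(fl/fl) mice and keep the quarter that are Crh(Cre/+); Bmal1(fl/fl).
3. I will intercross these, giving a quarter Crh(Cre/Cre) knockouts, half one-copy controls and a quarter Cre-negative controls. I must genotype both wild-type and knock-in Crh alleles to distinguish them.
4. I will raise Crh(Cre/Cre); Bmal1(+/+) controls from the parental line to expose knock-in effects. If they are abnormal, or the insertion disables Crh, I will not use homozygotes.
5. The evidence is thin, comes from males and is mixed across labs, so I will verify deletion before expanding. I will give one-copy and two-copy floxed mice intraventricular colchicine, perfuse 24 hours later, and co-stain CRH and BMAL1. Knockouts should have normal CRH neuron counts and lack BMAL1 in those cells, while retaining it in neighbors and the suprachiasmatic nucleus.
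6. After a week of habituation and a day of darkness, I will collect feces every four hours for three days. The lights stay off because a light cycle can drive these neurons without BMAL1.
7. For each mouse and day, I will divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. A Rayleigh test will assess peak clustering, since averaging hides scattered peaks. I expect roughly halved amplitude and unchanged troughs.
8. I will pool controls only if they retain BMAL1 and have similar rhythms.

Then I can schedule glucose tests, remembering that peaks may be unpredictable and that CRH cells outside the paraventricular nucleus could contribute to any effect.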